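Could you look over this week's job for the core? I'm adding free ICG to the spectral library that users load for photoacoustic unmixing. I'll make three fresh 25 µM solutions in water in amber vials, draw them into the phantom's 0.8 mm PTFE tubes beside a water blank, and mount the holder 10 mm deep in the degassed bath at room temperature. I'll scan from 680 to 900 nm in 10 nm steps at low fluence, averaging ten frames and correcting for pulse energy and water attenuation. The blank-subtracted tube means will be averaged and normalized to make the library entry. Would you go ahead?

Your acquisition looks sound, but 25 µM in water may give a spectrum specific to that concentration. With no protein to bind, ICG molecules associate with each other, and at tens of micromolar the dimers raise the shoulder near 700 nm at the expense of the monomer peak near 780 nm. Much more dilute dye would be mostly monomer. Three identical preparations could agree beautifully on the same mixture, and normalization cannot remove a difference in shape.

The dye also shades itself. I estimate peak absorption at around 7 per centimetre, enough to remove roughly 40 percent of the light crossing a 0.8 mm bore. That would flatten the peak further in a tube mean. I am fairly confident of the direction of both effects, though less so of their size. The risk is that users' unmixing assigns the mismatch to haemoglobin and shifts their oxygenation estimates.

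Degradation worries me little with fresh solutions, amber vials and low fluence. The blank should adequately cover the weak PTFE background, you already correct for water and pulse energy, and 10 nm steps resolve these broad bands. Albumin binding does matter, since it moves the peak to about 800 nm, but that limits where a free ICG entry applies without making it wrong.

One thing the blank cannot tell you is whether the container alters the dye, since it holds no dye. Dilutions in the same tubing would not settle that either. The answer for this pairing rests on limited experimental evidence, because general principles do not give it. ICG in water adsorbs to PTFE, where it seems to aggregate, and the peak tends to move from about 780 nm toward 800 nm. Your tube mean could therefore largely describe a coating on the wall.

I would not release the entry as planned. First record cuvette spectra of the very solutions you scan, using a short path. They contain the same dimers, and shading should flatten the peak without moving it, so neither would explain a redshift. Then view the cross-sections next to an identical tube of copper sulfate. A dye ring beside a filled sulfate disc points to adsorption. In that case, try another tube material, and accept it only when the bore fills and the spectra agree.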